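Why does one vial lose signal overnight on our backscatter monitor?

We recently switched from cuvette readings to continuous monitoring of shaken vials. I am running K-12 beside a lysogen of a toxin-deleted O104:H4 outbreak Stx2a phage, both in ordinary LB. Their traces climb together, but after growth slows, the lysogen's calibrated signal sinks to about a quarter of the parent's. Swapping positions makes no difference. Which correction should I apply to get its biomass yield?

Backscatter comes mainly from intact cells, so it drops when they lyse, just as OD does. Your trace is probably real. K-12 lysogens of this phage can grow at full speed, then collapse on entering stationary phase to about 10-30% of the parent's final density. Induction seems responsible, even in unsupplemented LB. Correcting the drop would hide it, and quoting only the endpoint would make it look like poor nutrient use.

Keep all 24 hours and report doubling time, peak, endpoint and 1 − endpoint/peak. Verify the fall with cuvette readings and viable counts. In every medium you use, measure ΔCt = Ct(phage gene) − Ct(chromosomal gene) on the exponential starter and the final whole culture. The relative amplification is 2 raised to the starter ΔCt minus the final ΔCt, and a large value alongside the fall supports induction. Check survivors for the prophage by colony PCR.

These checks matter because toxin-deleted derivatives and other aeration conditions remain untested. Other Stx2a phages may differ too, as 933W lysogens can shed no detectable phage without an inducer.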